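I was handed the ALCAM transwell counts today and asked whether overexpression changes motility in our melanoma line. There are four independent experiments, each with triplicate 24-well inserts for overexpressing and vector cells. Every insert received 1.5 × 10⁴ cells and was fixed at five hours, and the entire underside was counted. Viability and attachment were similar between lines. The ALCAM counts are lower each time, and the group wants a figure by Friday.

ALCAM is an adhesion molecule, so I should consider whether the cells could have held each other above the filter. That becomes a concern when a stickier line sits on a crowded membrane for a long incubation, and it can even make a faster line appear slower.

These inserts received only 1.5 × 10⁴ cells. Taking a diameter of 15 µm, each covers about 177 µm², so together they occupy around 8% of the 0.33 cm² membrane. With that much room and just five hours, they had little opportunity to gather. The assay already measures individual movement, and I have no reason to redesign it.

I will average the triplicates within each experiment, divide ALCAM by vector, and plot the four ratios. I will calculate the mean and 95% confidence interval on the log scale, treating experiments as the replicates, and then convert back. If the interval lies below one, I will write that ALCAM overexpression reduces migration in this line. The seeding number and duration go in the legend as usual.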